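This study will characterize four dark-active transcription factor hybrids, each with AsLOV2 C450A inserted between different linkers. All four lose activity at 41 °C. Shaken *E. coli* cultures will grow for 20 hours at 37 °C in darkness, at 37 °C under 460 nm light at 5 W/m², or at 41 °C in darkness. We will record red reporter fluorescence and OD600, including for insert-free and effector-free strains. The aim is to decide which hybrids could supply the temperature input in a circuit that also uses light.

The natural first move would be to treat the illuminated arm as a negative control, since C450A cannot form the photoadduct. We will instead analyze it as a treatment expected to turn the hybrids off. Sustained illumination can switch this mutant, probably by reducing its flavin. Our schedule supplies 5 W/m² × 72,000 s = 360 kJ/m², comparable to an overnight dose sufficient for switching.

For every culture, we will calculate F = fluorescence/OD600. Fold repression will be F at 37 °C in darkness divided by F under treatment. Our provisional expectation for light is about tenfold or more, by analogy with heat. Thermal repression will be calculated from the two dark arms only.

We will attribute a decline to photoswitching if the hybrid approaches effector-free background, the insert-free strain remains bright, and the illuminated medium stays at 37 °C.

The switching threshold is unknown and may differ between hybrids. Each candidate will therefore undergo an exposure-duration series, and will qualify only if it remains unresponsive throughout the circuit's intended light schedule.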